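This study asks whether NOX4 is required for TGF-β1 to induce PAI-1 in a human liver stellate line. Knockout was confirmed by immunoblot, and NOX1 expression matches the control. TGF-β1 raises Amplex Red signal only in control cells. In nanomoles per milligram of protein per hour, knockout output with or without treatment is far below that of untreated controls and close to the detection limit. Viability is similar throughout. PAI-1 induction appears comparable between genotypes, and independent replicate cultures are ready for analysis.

We will use the standard comparison of induction between genotypes. A preserved response can mislead when a NOX4 knockout loses its stimulated rise but makes more H₂O₂ at rest, sustained by NOX1 whose expression stays flat while p22phox rises. That pattern would call for measuring partner subunits and transiently silencing NOX1. Here the absolute rates are already known, and knockout output is far below the control baseline under both treatments. There is no sustained output for a second oxidase to explain, so those experiments are not planned.

We will model log PAI-1 abundance with terms for genotype, treatment, their interaction and replicate batch. The interaction and its confidence interval will estimate how much NOX4 loss changes induction. If the interval excludes a meaningful reduction, we will conclude that induction does not require NOX4 and persists with measured H₂O₂ output suppressed.

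Reports of compensation are mixed across laboratories. We will therefore show all four absolute rates so that readers can verify depletion, and should check those rates themselves before extending the conclusion to another line.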